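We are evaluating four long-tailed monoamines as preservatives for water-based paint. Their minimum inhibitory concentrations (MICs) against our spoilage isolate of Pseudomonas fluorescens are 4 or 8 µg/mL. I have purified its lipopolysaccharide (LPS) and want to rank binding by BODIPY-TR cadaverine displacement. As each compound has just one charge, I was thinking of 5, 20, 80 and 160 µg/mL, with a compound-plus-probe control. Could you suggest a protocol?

Your readings will arise from a probe that is dim while bound to LPS and brightens when a competitor releases it. With surfactant-like amines, higher doses can dim it again, probably because it crowds into mixed amine–LPS micelles. Release can be substantial at a quarter of the MIC, while dimming can start around twice the MIC. Three of your four doses could therefore read falsely low and scramble the ranking.

Your control lacks LPS, so it could look normal throughout. Clear wells are no guarantee either, and neither is staying below the pure compound's critical micelle concentration.

1. Plan on 0.5, 1, 2 and 4 µg/mL for compounds with an MIC of 4, and 1, 2, 4 and 8 µg/mL for those with an MIC of 8.
2. Before the main run, take one or two compounds up to three or four times their MIC with your LPS and find where fluorescence peaks. The suggested window rests on scant evidence with E. coli LPS, and the mechanism is unconfirmed, so yours may differ.
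3. Carry the same LPS, probe, buffer and incubation time into the main experiment, with replicates.
4. Measure LPS plus probe as F0, and that mixture with excess colistin, such as 60 µg/mL, as Fref. Express each sample reading F as 100 × (F − F0)/(Fref − F0). Colistin sets the scale but cannot validate your range, because its signal does not turn down.
5. Confirm that every curve keeps rising. Report any drop exceeding replicate error as suspected quenching, keep those points out of binding fits, and do not call the maximum saturation.
6. Move the series down if it peaks early. Extend it by doublings if the response remains small and rising.
7. Convert to molar units and rank the preservatives at a common concentration on the rising parts of their curves.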